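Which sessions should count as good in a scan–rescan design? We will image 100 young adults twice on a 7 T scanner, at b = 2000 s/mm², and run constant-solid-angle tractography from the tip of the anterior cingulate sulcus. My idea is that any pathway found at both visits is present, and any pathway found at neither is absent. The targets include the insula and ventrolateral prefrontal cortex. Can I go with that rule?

Drop the second half of that rule, because a tracking failure can repeat at both visits. Front-to-back orientations dominate the deep frontal white matter, and this model often fails to carry streamlines sideways to those two targets.

If the routes don't appear reliably, register your participants and get the between-person standard deviation for each voxel and direction. Within that white matter, divide every amplitude by its matching value, then track both sessions again with nothing else changed. This usually recovers the routes. Give agreement with and without reweighting, and use macaque tracer anatomy as your evidence that the connections exist.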